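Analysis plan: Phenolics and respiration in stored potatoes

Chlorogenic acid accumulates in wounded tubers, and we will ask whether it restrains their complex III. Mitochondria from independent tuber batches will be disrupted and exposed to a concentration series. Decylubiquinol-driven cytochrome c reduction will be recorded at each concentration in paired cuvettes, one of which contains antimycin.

The primary figure will present total rate (T), antimycin-insensitive rate (B) and S = T − B in common absolute units. We will partition changes from each batch's vehicle as ΔS = ΔT − ΔB, with confidence intervals. S alone is inadequate because chlorogenic acid may transfer electrons itself, at different speeds in the paired cuvettes. Decreasing T with stable B will support inhibition. Increasing B with demonstrably stable T will be reported as suspected nonspecific electron transfer. Any claim about catalysis will require an independent readout.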